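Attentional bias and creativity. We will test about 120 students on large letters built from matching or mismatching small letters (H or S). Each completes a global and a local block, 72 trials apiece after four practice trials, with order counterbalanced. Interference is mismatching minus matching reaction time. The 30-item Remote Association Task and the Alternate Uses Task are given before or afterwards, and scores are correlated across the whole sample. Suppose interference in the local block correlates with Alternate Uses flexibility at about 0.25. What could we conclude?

My first question is how much of each interference score is noise. With about 36 trials per condition and trial-to-trial scatter of roughly 100 ms, the difference carries an error near 24 ms. True differences between students might be 20–30 ms, giving a reliability of roughly 0.4–0.6. That blurs individual scores, but independent noise weakens correlations, so it gives me no reason to discount this one.

Four practice trials won't exhaust learning, and the second block requires ignoring the level just attended. Counterbalancing leaves those order effects in a pooled correlation. However, to produce 0.25 alone, order would need to correlate at about 0.5 with both measures. Block order could shift interference appreciably, but I can't see it shifting flexibility that much. Taking the creativity tests first or last also seems unlikely to move both so strongly, and adjusting for order would check this.

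I also wonder whether interference reflects attention to the whole or general distractibility. The global block helps here, because distractibility should increase interference in both directions, whereas a global bias should mainly increase it in the local block.

I would conclude that students who are more disrupted by the large letter tend to produce somewhat more varied categories of uses. The association is modest, with about 6% shared variance, a 95% interval of roughly 0.07–0.41 and an uncorrected p near 0.006. It is consistent with a link between global attentional bias and flexible thinking, particularly if it exceeds the global-block correlation, but it does not show that broadening attention causes creativity.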